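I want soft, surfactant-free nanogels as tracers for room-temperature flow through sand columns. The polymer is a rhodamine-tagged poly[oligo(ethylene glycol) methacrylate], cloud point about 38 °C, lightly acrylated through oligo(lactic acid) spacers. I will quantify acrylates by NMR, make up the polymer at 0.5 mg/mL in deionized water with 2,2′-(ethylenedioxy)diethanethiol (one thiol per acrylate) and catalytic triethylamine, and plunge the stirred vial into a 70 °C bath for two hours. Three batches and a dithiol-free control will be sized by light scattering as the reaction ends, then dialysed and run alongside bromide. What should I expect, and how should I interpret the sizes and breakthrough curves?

At 70 °C the chains should collapse into fairly uniform globules whether or not they crosslink. Gross precipitation seems unlikely with such a dilute solution and fast heating. But sizing as the reaction ends could give me much the same peak in all four vials, and my tracers have to survive cooling.

That requires the dithiol to react inside the globules. They will hold nearly all the acrylate in roughly a thousandth of the volume, while this hydrophilic dithiol has little reason to leave the water. Light acrylation probably puts total thiol near 0.1 mM, so the matched stoichiometry could mean very little thiol where I need it, with oxidation competing for the rest. I think too few bridges is the likeliest failure, though I don't know the partitioning. Hot, basic water could also cleave the lactate spacers, but collapse should partly shelter them for two hours.

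The later steps could hide this failure. Redissolved chains would probably stay in the dialysis bag, fluoresce and pass through the sand with good recovery, close to bromide. True nanogels could do the same, since they are tiny beside the pores. Only once I know I have particles can I read earlier arrival as exclusion from some pore space, low recovery as retention, and extra tailing as reversible attachment.

I will replace the crosslinker with 1,8-octanedithiol at the same ratio, added from a little ethanol, since it should concentrate in the collapsed polymer. I will also make just one batch and its control first, and size both after cooling to room temperature. A persistent, swollen population scattering well above the dissolved control will justify the remaining batches and the columns. If both fall back to coil size, I have no nanogels to inject.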